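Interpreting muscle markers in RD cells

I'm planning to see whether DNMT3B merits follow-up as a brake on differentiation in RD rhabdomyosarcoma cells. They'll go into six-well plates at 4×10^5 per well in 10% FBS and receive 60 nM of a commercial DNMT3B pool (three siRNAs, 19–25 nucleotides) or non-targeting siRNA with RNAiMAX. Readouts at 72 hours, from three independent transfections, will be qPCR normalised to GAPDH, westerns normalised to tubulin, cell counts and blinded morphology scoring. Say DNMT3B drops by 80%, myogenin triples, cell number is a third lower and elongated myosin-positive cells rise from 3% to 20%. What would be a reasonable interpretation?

RD cells express myogenic regulators but differentiate poorly, so a rise in myogenin together with elongation and myosin expression in growth medium is what partial release of that block should look like. The question is whether something other than DNMT3B loss could readily produce the same pattern.

Crowding is one candidate, because 4×10^5 cells per well may approach confluence by 72 hours, and density can encourage differentiation. However, the controls share the seeding density, serum and transfection reagent, finish more crowded, and still show only 3% differentiated cells. Density would therefore tend to work against the observed difference.

Selective loss of undifferentiated cells could also raise the positive fraction. Yet removing a third of the population, while sparing every myosin-positive cell, would move 3% only to 4.5%. Reaching 20% means about 13 positive cells for every three in the control, more than a fourfold absolute increase. Toxicity could contribute to the lower count, but enrichment cannot explain the differentiation.

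Off-target silencing is the main remaining uncertainty. A 60 nM dose allows seed-mediated effects that a non-targeting sequence does not reproduce, and 80% knockdown does not exclude them. Pooling lowers each sequence's dose, though, and a coordinated myogenic response is a plausible consequence of depleting an epigenetic repressor. Nothing here favours an off-target explanation, so it is a matter for the next experiment.

The reasonable interpretation is that DNMT3B knockdown pushes a substantial minority of RD cells towards muscle differentiation, and that DNMT3B merits follow-up as a brake on that process. The lower cell number fits cell-cycle withdrawal, although counts alone cannot distinguish this from death. The results do not yet establish irreversible differentiation or a methylation mechanism. Reproducing the effect with individual siRNAs at lower doses, or reversing it with siRNA-resistant DNMT3B, is the natural next step.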